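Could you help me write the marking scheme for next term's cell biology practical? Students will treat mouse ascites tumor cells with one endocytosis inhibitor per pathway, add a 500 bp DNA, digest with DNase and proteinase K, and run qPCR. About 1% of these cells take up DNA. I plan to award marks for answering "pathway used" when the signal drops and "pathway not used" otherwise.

That scheme could reward wrong answers. In such cells, some inhibitors boost the signal 5- to 30-fold despite digestion, and extra entry into a few percent of cells would swamp complete inhibition.

Pilot several drugs per pathway in your own cells, since the troublesome ones differ between cell types. Add an impermeant dye with the DNA, compare against vehicle by flow cytometry, and choose conditions where dye-positive cells contribute little beside normal uptake.

Then credit "pathway used" for repeatable drops with independent inhibitors, and give full marks for "pathway untested" after a large unexplained rise.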